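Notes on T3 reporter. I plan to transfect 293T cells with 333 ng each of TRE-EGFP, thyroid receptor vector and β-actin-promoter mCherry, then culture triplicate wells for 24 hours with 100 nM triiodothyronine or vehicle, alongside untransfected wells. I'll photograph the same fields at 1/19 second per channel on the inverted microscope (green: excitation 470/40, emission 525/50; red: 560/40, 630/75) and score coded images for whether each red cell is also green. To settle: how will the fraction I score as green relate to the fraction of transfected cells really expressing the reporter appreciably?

I'll start with the DNA. The three plasmids are mixed in equal amounts and enter cells together in complexes carrying many copies, so a visibly red cell will usually have received reporter and receptor too. A cell that missed the reporter is correctly scored as not green. Some weakly transfected cells will fall below my red threshold, so my denominator leans towards higher plasmid doses, but the cells left out should mostly be the faintest expressers.

Next the DNA becomes protein. EGFP matures in roughly an hour or less and is stable, so most of what accumulates over 24 hours will be fluorescent. Basal promoter activity or hormone in the serum may turn some vehicle cells green, but that is real reporter expression, and the vehicle wells measure it.

Then the protein becomes light. Could a very bright red cell pass as green? My blue light does excite mCherry weakly, but the green filter collects only 500 to 550 nm, while mCherry peaks near 610 nm and emits almost nothing below 550 nm. Any green emission from incompletely matured protein should also be slight. Saturating the red image doesn't carry over into a separate green exposure. To change my count, leakage would have to rival appreciable EGFP in a sizeable share of cells, which is implausible with these filters.

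Finally, light becomes a score. About 53 ms could miss faint EGFP, but appreciable plasmid expression in 293T cells is normally bright, and the untransfected wells show me the autofluorescence it must exceed.

I therefore expect my green fraction to match closely the fraction of visibly transfected cells expressing the reporter appreciably, missing mainly borderline cells and gaining very few false positives from mCherry. I can go ahead as planned, using one green threshold for T3 and vehicle.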